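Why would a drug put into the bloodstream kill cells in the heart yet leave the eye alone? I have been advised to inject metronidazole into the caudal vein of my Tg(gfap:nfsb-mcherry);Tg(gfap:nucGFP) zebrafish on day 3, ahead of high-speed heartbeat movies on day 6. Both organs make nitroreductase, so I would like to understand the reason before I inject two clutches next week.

The cause is unsettled. Injection does ablate the cardiac cells and raise heart rate, while the retinal sparing rests on limited fluorescence from larvae perhaps picked for it. Venous blood reaches the heart first, which may increase its exposure. Alternatively, the drug spreads everywhere, and screening plus less sensitive retinal cells, or less visible loss, creates apparent selectivity.

Laser confirmation works under either explanation. Inject 10 mM, protected from light, and keep larvae with dimmed hearts and undimmed retinas against DMSO-injected controls. Then reproduce the phenotype by lasering those cardiac cells in separate day 5 larvae, using gfap-negative cardiac targets as controls.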